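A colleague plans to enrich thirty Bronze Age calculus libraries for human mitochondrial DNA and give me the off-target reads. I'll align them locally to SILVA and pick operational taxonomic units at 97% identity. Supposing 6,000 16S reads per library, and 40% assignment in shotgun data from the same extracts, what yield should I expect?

The easy answer, 2,400, treats the leftovers of a selection as though nothing had happened to them. But selecting for one component can alter the remainder in ways that a rough count misses. Here the remainder is my bacterial data, and I might promise more than I can deliver.

Whole human genome capture can halve the assigned fraction of calculus 16S reads, with the 16S proportion undiminished and phylum profiles similar. Its cause is unknown and mitochondrial capture is untested, so I can only suspect a loss here.

I'll quote 2,400 if the rate holds and 1,200 if it halves, without treating either as a limit. To settle it, we'll sequence several libraries before and after enrichment and process them identically. I'll record 16S proportion and assignment rate separately, compare phyla at equal assigned depth, and budget from the measured ratio.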